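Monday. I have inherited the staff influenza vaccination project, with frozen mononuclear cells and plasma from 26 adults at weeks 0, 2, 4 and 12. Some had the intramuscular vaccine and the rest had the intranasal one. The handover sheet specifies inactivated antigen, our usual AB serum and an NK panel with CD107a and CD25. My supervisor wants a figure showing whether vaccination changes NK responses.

Above all, I must test the plasma and the cells separately. Our AB serum will already contain anti-influenza IgG, so CD107a and CD25 will respond at baseline and hardly shift afterward. CD25 needs IgG and type I interferon but shows no clear IL-2 dependence. For T cell help, I need IFN-γ.

1. I will batch-test one serum lot, pass half over protein G Sepharose and sterile-filter it. Antigen-specific ELISA should show about 95–98% removal. Each half goes into medium at 10%.
2. I will thaw each person's visits together and rest them for 4–6 hours without cytokines.
3. I will plate 200,000 cells per well in both media, with and without antigen, for 18 hours. Anti-CD107a goes in immediately, and monensin and brefeldin A at hour 15. Weak pilot responses call for 12.5 pg/ml IL-12 plus 10 ng/ml IL-18, with cytokine-only controls.
4. After subtracting matched controls, I will take intact minus depleted as IgG's contribution, and later visit minus baseline within a medium as the cellular change. Week 2 matters most, though perhaps only half the donors will rise.
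5. I will stratify by cytomegalovirus serostatus and CD57. Seropositive people gain little antigen-induced IFN-γ, so I need wells with 5 ng/ml IL-12 plus 50 ng/ml IL-18 to see their enhancement.
6. For antibody effects, I will compare CD107a on baseline cells in each donor's week 0 and week 2 plasma, using split antigen for six hours and keeping vaccines separate. A rise is plausible after intramuscular vaccination only. Then I will try week 4 plasma, whole inactivated virus and 18 hours.

Other groups get mixed results, including lower CD107a, so I must verify the direction here. I will also check that depletion reduces CD107a and CD25 while preserving IFN-γ, and that anti-IL-2 reduces IFN-γ against an isotype control. I should not count on depletion revealing a hidden CD107a or CD25 boost.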